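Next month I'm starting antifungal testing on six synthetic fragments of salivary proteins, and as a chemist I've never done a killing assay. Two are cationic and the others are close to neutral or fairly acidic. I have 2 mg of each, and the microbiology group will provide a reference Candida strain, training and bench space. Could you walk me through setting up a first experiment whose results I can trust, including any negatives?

Start with a colony count killing assay in low-salt buffer at two pH values. Growth media can mask salivary peptide activity, and your neutral and acidic fragments may work only at low pH. Do one practice run with controls alone to get your plating consistent.

Make 1 mM stocks in sterile water, correcting for net peptide content, and freeze aliquots in low-binding tubes. Acidic fragments may need a little dilute ammonium bicarbonate to dissolve. For a 2 kDa peptide, each 100 µL reaction at 50 µM uses just 10 µg, so you have plenty.

Grow Candida overnight in YPD at 30 °C, then subculture for about four hours. Wash twice and resuspend at 2 × 10⁵ cells/mL in 10 mM sodium phosphate at pH 7, or dilute sodium citrate, about 2 mM, at pH 4.5. Mix 50 µL of cells with 50 µL of peptide in matching buffer to give 5, 15 and 50 µM, in duplicate. Check that the top dose doesn't shift the pH, as residual TFA can. After two hours at 37 °C, vortex, dilute 100-fold and spread 100 µL on Sabouraud agar. Controls should give about 100 colonies after 24 to 48 hours. Plate a tenfold dilution too, to measure strong killing. Two peptides per session is manageable.

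At each pH, include vehicle controls plated at the start and end, plus a positive control. Histatin 5 at 15 to 30 µM suits neutral pH, and your colleagues can suggest an amphotericin B dose for the acidic arm. Accept runs where untreated counts hold roughly steady and the positive control clearly kills. Look under the microscope too, because clumping mimics killing.

Report survival against the final vehicle count, using three independent cultures. Before calling a fragment negative, confirm its mass and dissolved concentration, then retest at 100 µM for four hours. Report it as inactive under those conditions.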